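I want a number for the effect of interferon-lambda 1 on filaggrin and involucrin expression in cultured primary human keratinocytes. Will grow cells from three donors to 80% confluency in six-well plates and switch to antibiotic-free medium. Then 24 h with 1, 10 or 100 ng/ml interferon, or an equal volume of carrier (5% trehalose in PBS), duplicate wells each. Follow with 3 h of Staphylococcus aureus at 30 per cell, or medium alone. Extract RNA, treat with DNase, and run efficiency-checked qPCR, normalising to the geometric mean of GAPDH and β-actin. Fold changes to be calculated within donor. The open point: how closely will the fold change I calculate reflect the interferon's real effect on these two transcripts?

I first ask what else the additions do. Trehalose is not entirely inert, since tens of millimolar can cause osmotic stress and alter autophagy and differentiation. A 5% stock is roughly 140 mM, though, so adding 2–20 µl to 2 ml gives only about 0.14–1.4 mM. With equal carrier in every well, any small effect is shared. The PBS barely changes calcium, and the medium change, plastic and antibiotic withdrawal are also common to both arms. Some interferon could stick to tubes at the lowest dose, which fresh dilutions in low-binding plastic will limit.

Then I wonder about the interferon itself slowing growth, because both transcripts rise as keratinocytes crowd. It would need to open a substantial density gap. Starting at 80% confluency, the cells have only 27 hours and little room to expand, and interferon-lambda is usually weakly antiproliferative. I would roughly expect a difference of 10% or less, with both arms near confluence. That could colour a very small change but is unlikely to create a twofold one. Photographs at harvest would reveal a larger gap.

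Finally, the bacteria consume nutrients, release toxins and contribute RNA, which could disturb the references. Over three hours I expect limited damage, especially if they are washed free of spent broth. Bacterial RNA dilutes human targets and references alike, and a shift in GAPDH relative to β-actin, or in their raw Cq values, would flag trouble.

I expect the calculated fold change to reflect the real effect on these transcripts closely, within ordinary qPCR and well variation of roughly 20–30%, with donor differences probably the larger uncertainty. I would compare each dose with its own donor's carrier control, separately for infected and uninfected wells, and report the geometric mean with all three donor values. A consistent twofold change would be credible, whereas 1.2-fold would be hard to resolve.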